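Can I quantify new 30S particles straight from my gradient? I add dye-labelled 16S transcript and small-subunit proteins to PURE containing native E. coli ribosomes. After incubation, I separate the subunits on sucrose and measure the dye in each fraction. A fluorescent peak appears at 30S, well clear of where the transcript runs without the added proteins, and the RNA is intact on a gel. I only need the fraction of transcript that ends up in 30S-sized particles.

Yes. Subtract the trace from an otherwise identical unlabelled reaction, integrate the 30S peak, and divide by the total fluorescence recovered, including any pellet. Check that recovery is good and that protein binding doesn't change the dye's brightness.

Native ribosomes cause trouble when assembly is detected by translation, because they may read the reporter too. For that assay, you would first try a published orthogonal Shine–Dalgarno sequence against your own native ribosomes. Findings differ among labs, from no measurable leak to around a tenth of normal expression. One remedy for leak is to complement both the standard strong site and the 16S anti-Shine–Dalgarno, then test again. The native ribosomes must ignore the reporter, while the new ones remain free to read other messages.

Your dye is on the transcript itself, so native subunits cannot generate that signal by translating anything. You have no reason to change the rRNA. Go ahead with the integration, and report the result as incorporation into 30S-sized particles, since sedimentation doesn't establish activity.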